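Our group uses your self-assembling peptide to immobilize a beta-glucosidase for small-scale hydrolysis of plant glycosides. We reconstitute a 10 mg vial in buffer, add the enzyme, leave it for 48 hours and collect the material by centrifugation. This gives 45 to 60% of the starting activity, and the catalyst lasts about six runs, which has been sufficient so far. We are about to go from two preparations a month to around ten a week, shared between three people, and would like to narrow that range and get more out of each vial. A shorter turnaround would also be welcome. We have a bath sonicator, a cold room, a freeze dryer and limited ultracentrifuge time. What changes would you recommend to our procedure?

I would assemble one or two pooled batches a week without enzyme, then load the washed fibers as needed. This takes slow, variable assembly out of each preparation and spares the enzyme contact with unassembled peptide, which inhibits some enzymes, though perhaps not yours. Treat these settings as starting points, and compare them with your current method.

1. Find the missing activity first by assaying the whole suspension, supernatant and pellet. Activity in the supernatant means incomplete capture or collection, while a low total means inactivation or poor substrate access. To check for inhibition, assay enzyme alone, with freshly dissolved peptide and with the same amount of washed fibers.

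2. Pool vials at a fixed concentration, check the pH, sonicate briefly and leave for three days at room temperature.

3. Standardize collection at about 15,000 g for 15 minutes with one wash to remove free peptide. Use the ultracentrifuge once to check whether fibers remain in the supernatant.

4. Add enzyme in the cold room, leave overnight and collect again. Shorten this if pellet activity levels off sooner. Avoid sonicating once enzyme is present.

5. Try one, two and four times your usual enzyme loading. Choose the highest before percentage recovery drops appreciably, to get the most from each vial.

6. Store the suspension in the cold room and have everyone dispense by activity, using the same p-nitrophenyl glucoside assay. Mix well before each withdrawal.

If the enzyme binds poorly or leaks, keep assembling with it present, but add 5% seed by peptide mass for speed and consistency. Make seeds by bath sonicating enzyme-free fibers for 5 to 10 minutes in cool water, and refrigerate in aliquots. Sample at 4, 8, 24 and 48 hours to find when pellet activity levels off.

Freeze drying with 5% trehalose is worth testing only if refrigerated material won't last between batches.

Before switching, take three batches through all six runs and compare total product per vial. Keeping each portion in the same tube throughout will reduce pellet losses and may give you extra runs.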